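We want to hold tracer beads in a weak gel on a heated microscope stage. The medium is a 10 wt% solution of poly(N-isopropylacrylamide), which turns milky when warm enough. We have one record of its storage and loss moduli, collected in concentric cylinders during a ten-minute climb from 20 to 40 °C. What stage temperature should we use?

Copying the G′ upturn onto the stage controller could leave the medium too cold, for two reasons.

First, consider steady heating at rate r. An object with lag time τ runs rτ behind the heater. Writing this for both liquid and sensor, then subtracting, gives

reading − liquid temperature ≈ r(τ_liquid − τ_sensor).

Here r is 2 °C/min, so every 15 seconds of extra sensor lag lowers the apparent transition by 0.5 °C. A sensor quicker than the liquid raises it. Either error shrinks with r. Therefore, measure new aliquots at 2, 1, 0.5 and 0.2 °C/min, read the sign from the trend, and adopt the onset where slowing further changes nothing. Sensor lag is only a likely explanation, and experience elsewhere is mixed, so test it with a thermocouple in the sample.

Second, chains add elasticity as they cluster, before they form a network or cloud. The upturn can thus precede gelation by a few degrees. A critical gel has frequency-independent tan δ, so find that condition with sweeps at fixed temperatures and set the stage slightly above it, checking that the medium stays clear.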